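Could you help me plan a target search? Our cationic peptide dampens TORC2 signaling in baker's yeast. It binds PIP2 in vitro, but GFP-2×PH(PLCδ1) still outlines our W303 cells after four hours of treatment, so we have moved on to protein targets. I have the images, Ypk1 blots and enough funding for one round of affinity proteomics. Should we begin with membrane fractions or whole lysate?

Hold the proteomics money, because PIP2 is still a candidate. A binder can disturb signaling while that reporter stays on the membrane, probably because the reporter wins the competition for lipid. You need to repeat the test with less PIP2 present.

First, introduce galactose-inducible myristoylated PI3K p110α to consume part of the pool, with a kinase-dead version as the control. Skip the CAAX form, which leaves too little labeling to lose. Grow both strains in raffinose, then give five hours of 2% galactose with or without peptide. Adjust induction until active enzyme alone gives intermediate labeling.

Next, count outlined cells among more than 100 per condition, in three or more experiments. Look for a greater peptide-induced fall in their percentage with active kinase.

Then spot dilutions on galactose plates containing a tolerated peptide dose. Compare soluble p110α with kinase-dead, and PLC1 overexpression with empty vector. Both should increase peptide sensitivity without increasing Congo red sensitivity.

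If these agree, measure total PIP2 to separate masking from loss. If they are negative while neomycin works, proteomics becomes a better bet, although this strategy has only neomycin behind it.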